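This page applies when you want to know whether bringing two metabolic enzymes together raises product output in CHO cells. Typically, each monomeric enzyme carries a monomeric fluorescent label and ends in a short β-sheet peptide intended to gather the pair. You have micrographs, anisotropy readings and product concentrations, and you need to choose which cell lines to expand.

1. Fix the constructs before ranking yields. Tags like Y15 may barely assemble as the final residues, so move them to the N-terminus or add HA after them.
2. Compare old and new designs at equal expression, because this precaution is only thinly tested.
3. Retain diffuse lines whose anisotropy falls well below untagged controls. Visible dots seem to require oligomeric cargo, so these enzymes may cluster invisibly.
4. Judge output only after confirming assembly by pelleting. Otherwise, unchanged yield could simply mean the enzymes never came together.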